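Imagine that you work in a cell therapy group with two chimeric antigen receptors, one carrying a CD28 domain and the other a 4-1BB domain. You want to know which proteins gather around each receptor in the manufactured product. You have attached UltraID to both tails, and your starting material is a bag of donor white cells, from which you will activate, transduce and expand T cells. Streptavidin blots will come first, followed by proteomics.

Most of you would reach for 50 micromolar biotin and a ten-minute timer. Do that in a cell line, to show that the constructs work. In your manufactured cells, though, the same pulse may show no labeling even with good receptor expression. Before you reclone anything, change the exposure. Write this down: 500 micromolar, sixteen hours, 37 degrees. That is ten times the dose for about a hundred times as long.

Why so much? Dividing T cells take up extra biotin and need it for their carboxylases, so the ligase may face competition. That remains a hypothesis. And please don't starve them of biotin first, because you risk studying a stress response. Leave them in their regular medium.

At the bench, aim to transduce about one cell in five, which limits overexpression, and sort the positives. Make an aqueous biotin stock to avoid a night in DMSO. Bring along untransduced cells and an inert fusion of similar size, all equally activated, and split every culture into portions with and without extra biotin.

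The evidence behind my numbers is narrow, so try four combinations yourself: 50 and 500 micromolar, each for two and sixteen hours. Wash well before lysing, or leftover biotin will fill your beads. You want the gentlest combination that clearly beats the no-addition lane and looks different from the inert fusion. Make sure survival, CD69 and cytokines hold steady, and then scale up.

Remember that an overnight label records the whole night. To follow an antigen response, give separate cultures successive windows of two to three hours. Measure whole lysates too, since activation changes how much of each protein is present. Look for established partners, and run the screen again before trusting new ones. Could APEX get you there faster? It is risky, because its peroxide step can kill primary T cells.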